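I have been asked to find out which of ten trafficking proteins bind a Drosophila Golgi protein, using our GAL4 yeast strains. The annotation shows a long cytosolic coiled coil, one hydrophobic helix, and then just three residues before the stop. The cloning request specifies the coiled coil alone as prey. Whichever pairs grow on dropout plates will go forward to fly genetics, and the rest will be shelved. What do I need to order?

That last helix makes this a tail-anchored protein, and the request throws it away. I see the appeal for a nuclear assay, but lettuce LsNAC069, an ER transcription factor with the same topology, picks out partners in ordinary GAL4 tests with its anchor attached. Cut off the anchor region and they vanish, including partners that hold up in plant cells. A fly Golgi protein is a long way from that, so I can't assume the same dependence. Still, one extra clone is cheap compared with shelving a real partner.

I need two preys with N-terminal activation domains, one running to the natural stop and one stopping just short of the helix. The baits will be full length, less any cleavable signal peptide. Both preys go on histidine and adenine selection, with empty vectors and an unrelated protein, and both get blotted. Growth with only the long prey, provided the short one is expressed, would mean the signal needs the anchor region. I'll order both reverse primers today and shelve nothing until the pair has been compared.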